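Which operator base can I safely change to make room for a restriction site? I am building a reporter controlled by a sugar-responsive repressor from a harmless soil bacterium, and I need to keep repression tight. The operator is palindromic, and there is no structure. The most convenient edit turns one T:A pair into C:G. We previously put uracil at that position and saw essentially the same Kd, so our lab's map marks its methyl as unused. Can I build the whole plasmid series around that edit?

Test the edit first, because your map may be wrong. A repressor can bind uracil DNA well even when it normally recognizes the methyl, apparently by rearranging the complex. Cytosine also lacks that methyl and may not permit the same recovery, which could leave your reporters leaky.

Start with four duplexes, each around 60 base pairs, carrying T:A, U:A, C:G or 5-methyl-C:G in one half-site. Leave the other half alone. Measure every Kd in replicate, competing against labeled wild-type DNA if weak complexes dissociate during electrophoresis.

Next, calculate both RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], with RT = 0.59 kcal/mol at 25 °C, and see whether either exceeds your error. The second number is what your map is missing.

Then run DNase I footprints on the T, U and methyl-C duplexes, labeled at one end of one strand, with no protein and at saturation. Inspect the protein-free lanes first, since substitutions can change cutting by themselves. Protection of the unedited half confirms occupancy. A uracil difference that emerges only on binding means your old Kd came from a different complex.

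Now you can decide.

- If C binds poorly and methyl-C rescues it with a normal footprint, the methyl probably matters. Put the restriction site elsewhere.
- If all four bind similarly and specifically, with matching footprints, an important methyl contact is unlikely. Build one reporter and confirm repression.
- If both cytosine versions lose specific binding, the methyl question stays open because other groups changed too, but your edit is unsuitable anyway.

Nobody knows how often uracil misleads like this. The evidence is slim and compensation is an interpretation, which is why you should check your own operator. When you update the map, remember that DNase I misses some rearrangements and cannot tell you their geometry, and that rescue may act through DNA shape without contact, especially at the operator's center.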